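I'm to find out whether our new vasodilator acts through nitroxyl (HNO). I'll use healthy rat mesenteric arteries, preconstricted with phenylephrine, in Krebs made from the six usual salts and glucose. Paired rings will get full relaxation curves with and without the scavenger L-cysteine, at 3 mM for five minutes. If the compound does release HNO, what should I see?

I'm relying on a trap to catch something short-lived in a bath whose side reactions I haven't controlled. Trace impurities can turn a reactive molecule into another that gives the same response but ignores the trap. The trap then seems to have had nothing to catch.

My recipe has nothing to bind stray metals, and in such Krebs, cysteine can fail to inhibit even Angeli's salt, a known HNO donor, in these arteries. Copper probably oxidises HNO to nitric oxide, though that's unproven. So I could well see overlapping curves, despite plenty of freshly added cysteine, and wrongly dismiss a real donor.

EDTA restores the inhibition, so I'll include about 26 µM throughout. To confirm that's enough, I'll run Angeli's salt with and without cysteine in the same group of rats. Success in diabetic vessels wouldn't count, since they can show inhibition when healthy ones don't. If the control isn't inhibited, a null is inconclusive. If it is, I'll look for either a rightward shift or a lower maximum with our compound, and report either as support for HNO, short of proof.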